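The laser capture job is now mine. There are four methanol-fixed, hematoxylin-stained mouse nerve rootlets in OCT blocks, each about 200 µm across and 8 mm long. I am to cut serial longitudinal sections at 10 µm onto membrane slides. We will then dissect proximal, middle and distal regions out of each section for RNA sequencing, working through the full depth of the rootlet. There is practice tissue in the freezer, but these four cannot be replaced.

A rushed series could have me comparing the sheath at one end with the core at the other and calling it a regional difference. Truing the block face would not prevent that, since the rootlet may slope inside. Complete sections number about (diameter − length × tan tilt)/thickness, so my possible 20 drop to six at 1°. Using a laser afterward changes none of this.

I need to seat each rootlet on a surface the knife has already leveled. I will face off plain OCT on the chuck, lock the head and mark the rotation. Then I will clear the old medium from the cold rootlet, lay it down with no gaps beneath, and quickly freeze it under a little chilled OCT, keeping the base frozen. After retracting the head, matching the mark and letting everything equilibrate, I will save sections from first contact. A short profile moving along the nerve would mean it still slopes.

I cannot assume nerve RNA tolerates this, so I will first measure its integrity in practice tissue prepared both ways.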